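# The shaded side of an irradiated ear is not an untreated control

When you treat one side of a thin tissue, the other side looks like an ideal internal control, but it can change too. In C57BL/6J mice given repeated UVB on the dorsal face of the ear, dermal melanin, scored as stained area fraction, rises on the exposed face and falls below unirradiated levels on the shaded face. This happens with UVB alone or combined with progesterone and stress. Irradiating the other face appears to give a similar pattern, though that evidence is thin.

Using the shaded face as the reference therefore exaggerates the dermal increase. The gap between faces combines a rise on one side with a fall on the other, and a within-ear comparison counts both as gain. The two faces are similar in untreated mice, but matching baselines do not protect you, because the reference shifts with treatment. Nor does the epidermis warn you, since its melanin shows no detectable change on the shaded face.

A clear difference between faces also does not show that the dermis gained pigment overall. Totalled across both faces, epidermal melanin clearly rises, but dermal melanin does not differ detectably from that of unirradiated mice, although a real rise could be lost in noise.

The cause is unknown. Pigment might move between faces, or the ear might thicken and dilute the stained fraction without losing pigment. Either way, the shaded face no longer gives the untreated value.

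A workable approach is to use separate animals as the reference:

- Include matched, unirradiated mice given the same depilation and anaesthesia. In mice given progesterone and stress, the shielded opposite ear is not an untreated control either, because it also darkens.
- Score the dermis and epidermis separately on each face.
- Compare each face with the same face in controls, and compare the two-face totals before claiming a net gain.

The shaded-face fall occurs in young females given broadband UVB at 60 mJ/cm² daily for 28 days. Whether it extends to males, other strains, other doses or schedules, or other tissues isn't established. To check your own setup, compare shaded-face dermal melanin in irradiated and unirradiated mice, stained together. A lower value in the irradiated mice means that a within-ear reference inflates your result.

Comparing faces is fine if you only want to describe asymmetry. To measure how much dermal melanin UVB adds, expect the shaded face to shift and include unirradiated animals from the start.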